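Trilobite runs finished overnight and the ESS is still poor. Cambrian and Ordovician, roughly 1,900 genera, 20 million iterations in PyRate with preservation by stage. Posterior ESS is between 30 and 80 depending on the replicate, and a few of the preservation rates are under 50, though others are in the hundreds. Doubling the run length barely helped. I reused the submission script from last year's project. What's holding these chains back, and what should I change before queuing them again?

Most likely, each parameter is being updated too rarely. You have about 3,800 origination and extinction times, the default sampler moves only a handful at once, and preservation gets only a small share of proposals. Look at the worst traces in Tracer, then work through these:

1. If the posterior wanders slowly, add -se_gibbs to sample those times more efficiently. Check the old script for tuning flags and stage boundaries that belong to last year's data. If it has -mG (preservation variation among genera), drop that when adding -se_gibbs and note the omission, since together they can make unconverged chains look stable.

2. If preservation rates move in sticky steps, raise the first value of -fU, their update frequency, from the default 0.02 to about 0.1.

3. If the same stages are always worst, count their occurrences. Merge short or sparse stages with neighbours, especially at either end of the record, and use -pP 1.5 0 so that well sampled stages inform the prior.

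4. If traces climb and then flatten, discard more burn-in, which may rescue the existing runs.

Before queuing everything, try the first two changes on two replicates for 2 to 5 million iterations, compare ESS per hour and see that their preservation rates agree. Check that FastPyRateC loads too, then size the full runs for an ESS of 200.

If mixing stays poor and the posterior jumps with the number of rate shifts, fix the shifts at stage boundaries with -fixShift, at the cost of no longer estimating their timing.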